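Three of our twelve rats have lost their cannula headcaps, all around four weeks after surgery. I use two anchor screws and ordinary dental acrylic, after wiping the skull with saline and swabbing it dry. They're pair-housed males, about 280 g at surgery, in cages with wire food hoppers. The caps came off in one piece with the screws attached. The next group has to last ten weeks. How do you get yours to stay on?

I'd go to four or five screws and put an adhesive cement such as C&B Metabond under the acrylic. Caps coming away with the screws attached mean that the bone lost its grip, most likely because two screws were carrying all the load. Ordinary acrylic doesn't bond to skull.

Spread the screws over different skull plates, in front of and behind the cannula and clear of the sutures. Drill slightly undersized holes in brief bursts with saline cooling, since overheated bone resorbs over the following weeks. Advance each screw about 1 mm, and move any that spins freely to a new hole. Scrape off all the periosteum, clean with 3% hydrogen peroxide, rinse, score the bone and get it completely dry before cementing. Keep the cap low and smooth, with no cement on skin or muscle.

The next suspect is leverage in the cage. Wire hoppers catch caps, so use tall cages without them and feed from the floor or a dish. House the rats singly for about a week of recovery, then reunite the same pairs. If you see tooth marks or persistent tugging, use a perforated divider.

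Low-grade infection can also loosen screws at around four weeks, and the failed caps and skulls are your quickest way to tell. Pus, odor or soft, discolored bone calls for sterile screws, tighter asepsis and a word with your vet. Clean, enlarged holes suggest movement or drilling damage, while fresh bleeding and bone chips on the threads suggest a snag.

For the ten-week group, inspect the margins twice weekly and steady the cap itself whenever you remove dummies or insert injectors, so that the screws don't take the force. If some of those weeks are just for viral expression or training, implant the cannulas in a later surgery, about two weeks before testing, provided your protocol allows it.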